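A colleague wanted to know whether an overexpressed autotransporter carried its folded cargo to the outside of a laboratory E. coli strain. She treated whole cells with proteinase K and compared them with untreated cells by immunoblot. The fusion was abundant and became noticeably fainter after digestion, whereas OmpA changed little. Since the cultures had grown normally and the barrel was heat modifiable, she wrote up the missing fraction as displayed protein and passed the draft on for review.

The draft should say that exposure is undetermined. Difficult fusions can destabilize the envelope and admit protease to the periplasm. OmpA may largely escape, perhaps because it is anchored in the membrane, even when nearly half of a soluble periplasmic protein disappears. An entirely internal fusion could therefore lose about half its signal. Abundance and heat modifiability do not help, since neither locates the cargo, and the same goes for urea resistance.

The essential change is to judge the fusion against a soluble periplasmic marker in the same cells.

1. Divide each replicate induced culture into mock and digested portions. Start with 100 µg/ml proteinase K for 30 minutes at 37 °C, and stop with PMSF.
2. Probe both portions for the fusion, OmpA and SurA. Empty-vector cells cannot substitute, because they lack the fusion that causes the damage.
3. Calculate treated divided by mock for the fusion (F) and for SurA (S).
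4. If F and S agree within replicate variation, report that exposure was not demonstrated, however well OmpA survived.
5. If F is clearly lower, exposure is supported, and 1 − F/S gives a rough estimate. This correction is unvalidated and assumes equal loss of internal fusion and marker. When S is low, keep the conclusion qualitative and try weaker induction or 60 minutes of digestion on ice.
6. Confirm by immunofluorescence on unpermeabilized cells, including displayed and periplasmic controls. A negative stain alone could mean a hidden epitope.
7. Check for elongation by phase contrast, since normal growth curves can conceal stress.

The evidence for OmpA's shortcoming covers few constructs in one strain, so she should measure background loss for each of her own. She should also remember that protease-resistant cargo can make display look too low, and that released cargo must be sought in the medium.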